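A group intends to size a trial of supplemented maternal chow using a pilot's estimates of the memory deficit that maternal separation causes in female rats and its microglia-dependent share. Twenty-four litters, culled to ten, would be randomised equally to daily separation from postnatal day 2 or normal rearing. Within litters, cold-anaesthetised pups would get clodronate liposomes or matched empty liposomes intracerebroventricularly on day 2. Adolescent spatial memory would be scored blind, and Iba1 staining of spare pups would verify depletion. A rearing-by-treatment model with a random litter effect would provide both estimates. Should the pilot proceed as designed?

Randomising whole litters to rearing, comparing treatments within litters and fitting a random litter effect respects the structure of the experiment. Blind scoring limits observer bias, and Iba1 staining addresses failed depletion. Clodronate may impair memory by itself, but the normally reared clodronate group allows that effect to be estimated, provided performance does not reach the floor.

The difficulty lies in what the comparison animals experience. Every pup, including those called normally reared, is removed from the dam, chilled to anaesthesia and injected into the brain on day 2. That is a substantial early stress, delivered just as separation begins. The needle injury and empty liposomes may also stimulate the microglia under study. If this procedure impairs later memory through pathways shared with separation, the controls will already carry part of the deficit and the measured difference will shrink. Alternatively, it could sensitise pups and exaggerate the difference. Empty liposomes are the right control for clodronate, but cannot reveal either distortion.

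This risk matters because the pilot's numbers will size a chow trial whose pups presumably undergo no such procedure. A distorted deficit would also distort the share attributed to microglia, and halving the assumed effect roughly quadruples the calculated sample. No model can recover the deficit in uninjected animals when none are included. Litters of ten should provide about five females each, enough for three conditions, especially if culling favours females, though with some loss of precision.

The pilot should go ahead with one amendment: randomise some females in every litter to receive neither anaesthesia nor injection, and use their separation deficit to size the trial. If the empty-liposome animals show a similar deficit, use the clodronate comparison as an approximate guide to the microglial share. If the deficits differ materially, leave that share out of the sizing calculation.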